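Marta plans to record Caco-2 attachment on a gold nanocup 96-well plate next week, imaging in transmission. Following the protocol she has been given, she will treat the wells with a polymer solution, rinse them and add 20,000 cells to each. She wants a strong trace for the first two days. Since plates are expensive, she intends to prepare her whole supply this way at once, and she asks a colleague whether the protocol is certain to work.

Her protocol uses polyethyleneimine (PEI), which is the right starting choice, but it is not a guarantee. On these plates, Caco-2 cells attach better and give more signal on PEI than on bare gold, poly-L-lysine or collagen IV, with each coating at 100 µg/mL. Her cell number is also sound, because 10,000 or fewer per well give sparse signals. However, results differ between labs, so she cannot yet claim the benefit for her own cells and plates.

The preparation should stay as written. Each coated well, including its cell-free blanks, gets 50 µL of 100 µg/mL PEI for two hours at 37°C. Two sterile water washes follow, because free PEI is toxic, and the cells go in with 100 µL of medium.

What should change is the commitment of her whole supply. She should prepare one plate, with triplicate wells of PEI, bare gold and her usual coating, and compare blank-corrected signal, coverage and viability over 48 hours. If PEI raises both signal and coverage and the cells stay healthy, she should use it for the remaining plates.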